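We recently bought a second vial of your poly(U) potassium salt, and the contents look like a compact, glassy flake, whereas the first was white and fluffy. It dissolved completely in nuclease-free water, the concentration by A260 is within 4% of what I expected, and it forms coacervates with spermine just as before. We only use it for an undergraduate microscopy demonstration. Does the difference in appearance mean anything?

No, the difference is almost certainly cosmetic, and you can use the new vial just as you did the first.

The appearance of a freeze-dried polymer depends on how concentrated the solution was, how quickly it froze and how it dried. A dilute solution tends to leave white fluff, while a more concentrated one, or a cake that collapses slightly or picks up a little moisture, leaves a glassy flake. Both are normal for poly(U).

You have also already done the checks that matter. It dissolves completely, a 4% difference in concentration is within ordinary pipetting and weighing error, and it makes the coacervates you bought it for. Chain length does vary between lots, which can shift the spermine concentration or temperature at which droplets appear, but yours behaves as before, so there is nothing more to test.

To keep it working from one class to the next, freeze the stock at −20 °C in nuclease-free tubes, each holding enough for one session, since RNase picked up from a shared tube is the main way to lose it. Let each aliquot reach room temperature before the demonstration, because poly(U)/spermine coacervates dissolve in the cold and a mixture straight off the ice can look as though it has failed.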